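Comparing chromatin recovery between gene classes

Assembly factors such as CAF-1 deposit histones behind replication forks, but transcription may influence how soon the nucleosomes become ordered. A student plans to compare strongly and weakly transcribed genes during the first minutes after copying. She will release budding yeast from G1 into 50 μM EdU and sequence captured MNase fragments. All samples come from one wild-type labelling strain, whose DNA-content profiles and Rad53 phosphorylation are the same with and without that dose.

The only strain here is a wild type whose S phase and checkpoint are unaffected by the label. EdU becomes a concern in cac1Δ, where the same dose can activate the checkpoint and impede replication, calling for isotope labelling and CsCl separation in both mutant and control.

The student should proceed with EdU, which gives roughly threefold better enrichment than density separation and reaches younger DNA. She should fix closely spaced early samples, digest with MNase, attach biotin by click chemistry and capture on streptavidin. After sequencing, she can compare promoter-aligned peaks with input for each gene class.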